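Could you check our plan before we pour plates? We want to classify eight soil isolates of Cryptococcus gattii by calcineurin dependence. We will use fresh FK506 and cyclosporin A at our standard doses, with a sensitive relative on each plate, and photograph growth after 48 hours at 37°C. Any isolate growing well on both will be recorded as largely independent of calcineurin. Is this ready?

I wouldn't worry about inactive stocks, because your sensitive relative covers that.

My concern is the rule that two matching results settle the matter. Tests that take the same thing for granted fail as a group. A milled medicine, for instance, can look fine by three physical methods despite losing much of its drug, probably to impact heating and shear, because none assays intact content.

Both your plates take inhibition inside each isolate for granted. The drugs use different partners, yet both can fall short in one strain, probably leaving some calcineurin active. You would then file a dependent isolate as independent.

Run the plates, but label those isolates drug-tolerant, and expect deletion to hit them harder. For each, and for your sensitive relative, compare two independent catalytic-subunit deletions with the untreated parent at 24°C and 37°C. Then run triplicate shaken cultures for up to 96 hours before classifying anything. A mutant that manages some growth on agar may do no better than the sensitive strain's mutant in liquid.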